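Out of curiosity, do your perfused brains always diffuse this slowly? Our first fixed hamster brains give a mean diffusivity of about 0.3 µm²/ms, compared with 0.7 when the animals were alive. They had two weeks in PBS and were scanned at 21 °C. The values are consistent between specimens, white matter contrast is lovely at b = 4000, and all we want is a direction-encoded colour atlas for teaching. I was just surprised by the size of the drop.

Yes, that drop is normal. Fixed brain scanned at room temperature commonly has a mean diffusivity of about 0.2 to 0.4 µm²/ms, so your 0.3 is just where I'd expect it.

Temperature explains a good part of it. Free water diffuses at about 3.0 µm²/ms at 37 °C and 2.0 at room temperature, so cooling alone would take your 0.7 to a little under 0.5. The rest comes from changes after death and fixation, including loss of extracellular space and protein cross-linking. Two weeks in PBS is ample for a hamster brain. Washing mainly restores T2, so a longer soak won't bring back the living diffusivity.

Your b = 4000 compensates nicely, giving about the same attenuation as b = 1700 in vivo. Principal fibre directions are well preserved by fixation, so I'd keep the protocol and go ahead with the atlas.

Let each brain reach scanner temperature for a few hours beforehand, since warming during acquisition can bias the directions. When making the colour maps, align the brains to standard anatomical axes and rotate the gradient vectors with them, because specimens rarely sit straight in the tube. With the usual convention, the midline corpus callosum should come out red.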